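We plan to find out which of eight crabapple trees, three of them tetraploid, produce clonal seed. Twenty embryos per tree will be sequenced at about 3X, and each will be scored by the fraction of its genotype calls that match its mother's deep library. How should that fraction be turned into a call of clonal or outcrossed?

An embryo's match is roughly 1 − d − e, where d is true difference and e is genotyping error. A shared cutoff assumes similar e across families. Yet in some tetraploid apples, error alone can cost over ten percentage points, making clones look outcrossed.

The mother's own DNA has d = 0, so its mismatch estimates e. Therefore, sequence two 3X replicates of each mother alongside her embryos and score them identically. If they agree with other mothers' replicates, keep the shared cutoff. Otherwise, give her a separate baseline and, since looser cutoffs may admit non-clones, confirm by flow cytometry.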